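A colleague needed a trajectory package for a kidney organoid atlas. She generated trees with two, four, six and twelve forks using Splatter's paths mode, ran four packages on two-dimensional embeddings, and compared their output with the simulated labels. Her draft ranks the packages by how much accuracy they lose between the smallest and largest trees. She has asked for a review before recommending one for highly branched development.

The ranking assumes that the large trees match their labels as faithfully as the small ones. Splatter does not steer new branches away from existing ones, so extra forks bring more short-circuits, where non-adjacent segments nearly touch. Packages differ greatly in tolerating these, and the draft may be ranking that tolerance.

I would request three revisions.

First, measure the overlap. Build a nearest-neighbour graph and find the share of edges between branches that meet at no fork. Do so for normalized expression and every embedding. High values throughout point to the simulation, while a high value in one embedding points to that embedding. Try more than two dimensions, and confirm this unvalidated measure by viewing cells coloured by true branch.

Second, and most important, plot that share against fork number and redo the ranking on levels where it stays low. Present the remaining levels separately.

Third, repeat everything with another simulator, such as PROSSTT, keeping cells per branch fixed. The recommendation stands only if the same package leads on cleanly separated trees from both sources.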